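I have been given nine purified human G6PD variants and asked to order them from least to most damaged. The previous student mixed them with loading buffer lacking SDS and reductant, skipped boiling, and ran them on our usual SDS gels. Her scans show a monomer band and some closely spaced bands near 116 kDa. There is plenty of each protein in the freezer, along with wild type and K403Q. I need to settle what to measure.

The usual approach is to rank by surviving dimer, since monomers are inactive, but that could put my worst variants first. On this partially native gel, healthy enzyme falls apart to about 70% monomer. Severe variants with impaired structural NADP+ binding persist as a slower dimer that has an obstructed substrate pocket and cannot form tetramers. Excess slow dimer is therefore the defect I should score.

1. I will incubate everything identically, because buffer and ligands shift oligomerization: 850 nM protein in 50 mM Tris (pH 7.4) and 150 mM NaCl, for 30 minutes at 23 °C. Wild type and defective K403Q go on every gel.
2. I will resolve the 116 kDa region and box its top, middle and bottom bands separately, plus the monomer. This matters most, as one large box would hide which dimer increased.
3. I will divide each background-subtracted intensity by the sum of all four in its lane.
4. Across at least three independent runs, I will compare each fraction with wild type by one-way ANOVA and Dunnett's test.
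5. I will flag variants with more top dimer and less monomer, treating more top dimer as worse. That order is provisional, since support for a graded relationship is thin.
6. Variants resembling wild type stay tied until specific activity and thermostability separate them. Milder defects often look normal here.
7. I will check that the mobility difference vanishes on fully denaturing SDS-PAGE, then confirm flagged variants by activity and size-exclusion chromatography. Gel fractions are not solution populations, and the link between slow migration and distortion is inferred.

The 70% figure comes from Western blots, so Coomassie needs its own wild-type baseline. Other labs have had mixed results, too. Anyone using these notes should first check that wild type and K403Q separate as expected.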